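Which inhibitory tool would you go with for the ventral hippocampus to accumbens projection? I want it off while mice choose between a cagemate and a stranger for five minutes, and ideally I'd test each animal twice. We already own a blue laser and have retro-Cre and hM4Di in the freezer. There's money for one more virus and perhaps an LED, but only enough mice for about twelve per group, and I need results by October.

I'd use your hM4Di, assuming it's Cre-dependent. It suits two tests and avoids tethering during social interaction.

1. Inject retro-Cre bilaterally into the medial accumbens shell and DIO-hM4Di into ventral hippocampus, about 300 nl per site. Spend the money on DIO-mCherry for controls.

2. Allow four to six weeks for expression, and about ten overall including histology.

3. Give deschloroclozapine (0.1 mg/kg intraperitoneally) or vehicle 15 to 20 minutes before testing. Cross both groups over a week later, counterbalanced, with new strangers. Habituate to injections first.

This also inhibits those neurons' collaterals. If terminal specificity matters, infuse CNO into accumbens through cannulae. If you need inhibition starting precisely at the choice, buy eOPN3 and a green LED instead, allowing several minutes for recovery.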